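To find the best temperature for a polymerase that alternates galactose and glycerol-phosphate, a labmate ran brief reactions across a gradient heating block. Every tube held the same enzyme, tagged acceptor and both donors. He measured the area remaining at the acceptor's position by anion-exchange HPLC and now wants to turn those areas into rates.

Most people would plot acceptor loss, but that peak can also contain product. Galactose hastens elution of short chains while glycerol-phosphate delays it, leaving even five added repeats nearly superimposed on the acceptor. His rates could therefore be too low. He should compare quenched time points on 25% polyacrylamide, after confirming that short standards separate from acceptor. Using fluorescence and then Alcian blue with silver, he should look for acceptor-dependent ladders distinct from unreacted and single-donor controls. Anion exchange suits single transfers and longer chains.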